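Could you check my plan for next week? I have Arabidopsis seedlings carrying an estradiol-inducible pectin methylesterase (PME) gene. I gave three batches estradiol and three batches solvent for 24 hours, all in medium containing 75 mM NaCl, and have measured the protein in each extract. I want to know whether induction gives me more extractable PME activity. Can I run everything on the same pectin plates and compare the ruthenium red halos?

Yes, you can. A common plate misleads when a treatment acts through the ions around existing enzyme, as salt appears to do, because extraction replaces those ions. Your groups received the same salt, and what separates them is an inducer meant to change how much enzyme is made. That difference survives extraction.

Load 5 µg protein per well in equal buffer volumes on unsupplemented plates, with boiled extract as a blank. Incubate overnight at 37°C, stain, and compare halo areas across your independent batches. Consistently larger halos after induction would mean more extractable activity.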